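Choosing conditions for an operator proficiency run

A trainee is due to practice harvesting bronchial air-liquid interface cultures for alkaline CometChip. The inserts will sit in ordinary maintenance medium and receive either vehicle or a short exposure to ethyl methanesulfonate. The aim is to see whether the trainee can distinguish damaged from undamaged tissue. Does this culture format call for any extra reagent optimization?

No inhibitor optimization is needed. That issue arises when these cultures are tested for bulky adducts, which require hydroxyurea and AraC to trap repair. Monolayer concentrations of that pair raise control damage, so they are quartered.

Ethyl methanesulfonate, however, is a direct alkylating agent. It yields strand breaks and alkali-labile sites that the assay readily detects without either inhibitor. Leave the medium as it is, harvest promptly, keep the cells cold, and judge the trainee's run by comparing treated and vehicle samples on the same chip.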